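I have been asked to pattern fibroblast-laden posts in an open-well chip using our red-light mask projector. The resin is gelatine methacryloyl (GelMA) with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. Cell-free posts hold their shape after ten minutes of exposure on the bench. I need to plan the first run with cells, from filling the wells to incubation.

I should cure and wash at 4 °C, and warm the chip only afterwards. Solid posts can still hold most of their DMA unreacted, and it is far more toxic warm, so hurrying into warm medium would not protect my cells. I'll expose in the cold room, give two ten-minute washes in about 60 gel volumes of cold medium, and replace that before incubating. Cell-free posts must first survive an hour at 37 °C, since cold setting mimics crosslinking. Chilling stiffens some GelMA gels, so I'll fix its duration and measure stiffness.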